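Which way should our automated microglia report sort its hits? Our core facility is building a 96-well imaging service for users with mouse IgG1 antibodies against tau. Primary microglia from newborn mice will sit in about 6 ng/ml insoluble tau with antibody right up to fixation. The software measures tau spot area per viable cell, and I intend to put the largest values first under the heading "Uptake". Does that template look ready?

Sort the other way. These cells degrade tau while taking it in, and active antibodies leave about one-third to two-thirds of control staining. An antibody unable to engage Fcγ receptors can reach about twice control and top your list, although that is established for just one antibody.

Build paired wells into the template, with complexes alone or with anti-CD16/CD32. Brightening under this blockade confirms that your original sort would mislead. Normalise to a matched isotype within each cell preparation, and since an entry blocker would also score well, head the column "Net lowering of tau staining".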